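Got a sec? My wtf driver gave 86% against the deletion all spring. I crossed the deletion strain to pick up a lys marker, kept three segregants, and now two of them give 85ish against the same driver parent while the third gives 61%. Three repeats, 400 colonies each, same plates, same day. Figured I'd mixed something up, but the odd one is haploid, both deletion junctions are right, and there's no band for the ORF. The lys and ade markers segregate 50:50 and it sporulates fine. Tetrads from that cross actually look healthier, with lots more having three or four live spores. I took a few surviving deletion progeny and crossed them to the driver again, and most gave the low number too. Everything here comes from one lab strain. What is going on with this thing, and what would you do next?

I think your odd segregant has picked up a suppressor, most likely another wtf gene that now makes an antidote to your driver. These genes can exchange sequence by ectopic gene conversion, so that can happen even within one lab strain. It could have arisen in the marker cross or been lurking in the lys stock. Heritable protection with healthier tetrads fits nicely, and your checks argue against a mix-up.

The numbers fit an unlinked antidote, too. At 86% transmission, about 16% of deletion spores escape killing. If half now inherit full protection, survival rises to 58% and driver transmission falls to 63%. About 86% of surviving deletion progeny would carry the suppressor, so most giving the low number doesn't imply linkage to the deletion. A different kind of mutation that dampens killing is my second choice.

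Freeze all three segregants and both their parents now. Then cross the odd strain to the original deletion strain, or a normal sibling of suitable mating type, so there's no killing to bias inheritance. Test all four spores from six to ten tetrads against driver strains of the appropriate mating type. A single locus should give two low and two high. Also test the lys parent's contribution by checking several more deletion segregants from the marker cross. If many are low, it probably carried the suppressor already.

To find it, start with the paralogs most similar to your driver's poison, especially antidote-only ones. Amplify them from unique flanks in the odd strain, a normal sibling and the lys parent, and Sanger-sequence the whole genes, since band sizes miss substitutions. If there are many candidates or none differs, get long-read assemblies of those strains and compare every wtf locus. Standard short-read pipelines can miss conversions because the reads map to the donor gene. Look for a wtf that has become more like your driver, especially in the last exon or its repeat counts. Similarity only makes it a candidate, so check cosegregation. Deleting it should restore 86%, and moving it into a sensitive strain should protect. If no wtf differs, sequence pools of low and high progeny to map it.

Meanwhile, use the two normal segregants for your routine crosses. Check the closest paralogs in any new parents you make by crossing, because a suppressor in both parents can hide drive completely.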